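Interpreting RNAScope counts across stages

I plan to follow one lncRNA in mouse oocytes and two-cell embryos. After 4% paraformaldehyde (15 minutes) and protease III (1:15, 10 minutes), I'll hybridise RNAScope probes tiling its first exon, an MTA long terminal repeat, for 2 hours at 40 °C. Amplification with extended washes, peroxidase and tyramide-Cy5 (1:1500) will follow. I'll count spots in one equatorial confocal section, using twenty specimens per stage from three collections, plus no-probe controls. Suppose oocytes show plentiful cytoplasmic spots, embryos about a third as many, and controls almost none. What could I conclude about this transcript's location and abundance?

The first question is what the spots represent. Reagents could stick inside these large cells, but the nearly blank controls argue against trapped amplification reagents or endogenous peroxidase. They don't test probe sticking, although RNAScope needs two probes bound side by side to build a signal, so random sticking is unlikely to give plentiful spots.

The real difficulty is the target sequence. MTA long terminal repeats occur in thousands of similar copies in the mouse genome, and they supply promoters and first exons for many oocyte transcripts. MT-containing RNAs are among the most abundant in the oocyte. Probes tiling this exon will therefore bind in correct pairs to many other RNAs, and neither extended washing nor a no-probe control will distinguish them from yours. These maternal RNAs also decline broadly by the two-cell stage, so you could see a threefold fall whether your lncRNA fell, held steady or rose.

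To follow it individually, use probes against unique downstream sequence, or a BaseScope probe across a unique splice junction, ideally validated in knockout oocytes. Count per unit area or through a z-stack, since one section samples the two stages differently.

From the present design, you could conclude that MTA-containing RNAs as a group are plentiful in oocyte cytoplasm and give about a third as many spots per section in embryos. You could not establish this particular lncRNA's location or abundance.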